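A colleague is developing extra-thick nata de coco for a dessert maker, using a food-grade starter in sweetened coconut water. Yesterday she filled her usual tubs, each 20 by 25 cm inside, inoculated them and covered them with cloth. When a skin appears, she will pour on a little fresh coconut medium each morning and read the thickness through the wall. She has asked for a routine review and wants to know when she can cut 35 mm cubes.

The tubs need one change before a date is worth estimating, because nothing holds the skin in place. As it becomes heavier, additions as shallow as 1 mm a day can send it below the surface. A fresh skin then develops above it without bonding. Her readings could climb steadily while the tub fills with leaves that separate under the knife. Whether far smaller additions would avoid this is unknown.

She should restart with sanitised, food-grade woven stainless steel mesh whose openings are about 1 mm wide. The size matters because the skin anchors by growing between the wires. A fine screen of around 0.2 mm leaves it unattached. A 2 mm screen traps it so tightly that more product stays behind.

The mesh should hang flat and immovable from the rim, with inoculated medium poured in until the meniscus sits at the wires. After the first skin has formed there, she should add about 1 mm of medium on top daily. Multiplying the area in square centimetres by 0.1 gives the millilitres required, which is 50 mL per tub. The mesh stays at its original height throughout.

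She should keep taking daily readings and look for pockets of liquid between layers. If she sees any, the first question is whether the base is still attached. If it is and medium continues to pool, she should feed less. Provisionally, she can expect a little under 1 mm of growth a day, so she needs six or seven weeks and comfortably more than 35 mm of headspace.

At harvest, she should peel, wash and cut straight down. Visible bands are fine provided that they hold together. One tub fed identically without mesh will show what the anchor adds.

These figures come from one Komagataeibacter xylinus strain in Hestrin-Schramm medium near 28 °C, and the aperture advice is qualitative. Before promising delivery, she should try openings and feeds on either side with her starter, noting hold, layer separation and nata left on the wires.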